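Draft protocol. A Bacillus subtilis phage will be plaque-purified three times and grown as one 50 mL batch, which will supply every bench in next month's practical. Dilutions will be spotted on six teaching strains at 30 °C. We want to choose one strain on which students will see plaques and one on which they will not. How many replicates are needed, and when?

Comments. An isolate is being assessed with a test that responds to anything infectious in the tube. Such tests pool the abilities of whatever is present, and three plaque purifications can leave two unrelated phages together. Crediting the combined host range to one of them would require sequencing, microscopy and identification of plaques.

That error, however, needs a claim about an individual phage. You are asking what this batch does, and the students will receive this batch. Any companion acts in your trial just as it will on their benches, so the choice of strains stands either way.

1. Spot tenfold dilutions on three independent cultures of each strain.
2. Choose one strain with consistently countable plaques and one with no clearing.
3. Refrigerate the batch, and retitre it the week before class.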